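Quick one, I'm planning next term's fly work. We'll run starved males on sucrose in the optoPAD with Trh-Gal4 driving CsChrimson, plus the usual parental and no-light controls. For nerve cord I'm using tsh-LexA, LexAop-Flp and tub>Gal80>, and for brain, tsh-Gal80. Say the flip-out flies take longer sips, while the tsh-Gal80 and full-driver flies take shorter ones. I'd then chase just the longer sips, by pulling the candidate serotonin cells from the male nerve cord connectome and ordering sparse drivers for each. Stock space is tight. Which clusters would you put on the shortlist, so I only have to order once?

Would longer sips place the cells in the nerve cord? I first wonder about light or genetic background, but your controls cover much of that. Could brain and cord simply oppose each other? Yes, and the brain could win in the full driver. Still, the longer sips appear in only one genotype, so I need to know what it labels.

Are your two intersections true complements? Not necessarily. The tsh-Gal80 transgene suppresses cells that contain Gal80 around the time of testing. The flip-out records history. Any cell that expressed enough tsh-LexA during development loses Gal80 permanently, as do its descendants. Excisions can also accumulate with age. So these flies could express CsChrimson in brain, gut or peripheral cells within the Trh-Gal4 pattern.

Does the tsh-Gal80 result exclude that? No. A small brain subset could lengthen sips while the larger brain population shortens them. That would give the same three results. I can't say this is more likely than a cord origin, but it is plausible enough to waste your single order. A cord connectome search would not warn you.

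What would settle the shortlist cheaply? I would stain the exact flip-out genotype for the CsChrimson tag and serotonin. Use about ten males at testing age, ideally after recording their sips. Examine the brain and cord, plus the gut with its attached ganglia.

So I would order nothing until you have those images. If expression is confined to the cord, shortlist the labelled serotonin cells in the three thoracic segments, starting with the foreleg segment because it receives taste input. Add one abdominal driver if that cluster is labelled. That ranking is only my guess. If brain or enteric cells appear consistently, give them slots in the same order, starting with any in the subesophageal zone.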